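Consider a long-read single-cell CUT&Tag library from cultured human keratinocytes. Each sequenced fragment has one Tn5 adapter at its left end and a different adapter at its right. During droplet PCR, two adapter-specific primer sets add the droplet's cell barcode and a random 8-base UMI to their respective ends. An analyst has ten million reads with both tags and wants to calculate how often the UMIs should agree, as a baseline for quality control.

The two different adapters determine the model. With a single adapter, a strand's complementary ends can apparently pair and copy one tag onto the other end, making matches the majority. Here the outer adapter sequences are not complementary, so the 3′ tip cannot prime that copying. Each UMI comes from a separate primer, and the ordinary independence calculation applies.

For uniformly random bases, one position agrees with probability 4 × (1/4)² = 1/4. All L positions therefore agree with probability 4^(−L). For eight bases this is 1/65,536, so ten million independent pairs would contain about 150 exact matches.

To apply this baseline, extract the tags, reverse-complement one, and set aside reads whose cell barcodes cannot be reconciled. Count exact UMI matches, then recount after shuffling within cells to allow for biased base composition. The counts should be similar, and a large excess calls for inspecting the parser and raw reads.

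Since the UMIs are independent, keep them separate without mutual correction. Deduplicate by cell barcode and insertion coordinates as usual.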